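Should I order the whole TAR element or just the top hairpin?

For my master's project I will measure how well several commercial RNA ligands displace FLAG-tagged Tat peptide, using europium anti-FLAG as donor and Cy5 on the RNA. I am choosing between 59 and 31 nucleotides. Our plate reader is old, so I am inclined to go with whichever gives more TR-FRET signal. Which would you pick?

Pick the 31-nucleotide hairpin, with its two stabilizing substitutions. The 59-mer is brighter, but it remains bright when its binding bulge is missing, so that brightness misleads. Keep your antibody too, because biotin-streptavidin on either partner has the same fault.

Expect around five to ten times background, which known inhibitors will suppress. Before tuning anything, swap in a binding-site mutant of each partner, labeled the same way, and look for a steep drop. Then confirm that excess unlabeled wild type competes and unlabeled mutant doesn't. If so, optimize the short construct.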